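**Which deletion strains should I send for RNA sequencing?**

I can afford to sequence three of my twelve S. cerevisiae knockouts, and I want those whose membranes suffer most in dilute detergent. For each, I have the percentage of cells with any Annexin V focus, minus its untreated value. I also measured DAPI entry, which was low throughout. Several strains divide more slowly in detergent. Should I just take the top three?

**Best answer:** Rescore before choosing, because your ranking may partly reflect how many mothers each culture contains. Bud scars can bind Annexin V, and subtraction fails when treatment shifts their frequency or wounds already positive cells.

Repeat with Calcofluor white. Reject foci at chitin rings, accept those at chitin spots (wounds), and rank by the increase over mock in cells with non-scar foci. Inspect each untreated strain, since scar labeling rests on little evidence.

Confirm your picks using DAPI plus 20 mM EGTA, with and without detergent. When calcium is available, resealing apparently conceals most wounds.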